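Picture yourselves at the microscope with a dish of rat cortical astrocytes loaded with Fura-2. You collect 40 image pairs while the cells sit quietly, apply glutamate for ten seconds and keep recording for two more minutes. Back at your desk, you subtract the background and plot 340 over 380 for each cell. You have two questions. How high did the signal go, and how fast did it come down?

You may have heard that ratios take care of bleaching. But these two signals can dim at different rates, and a sagging ratio makes recovery look too quick.

So, before measuring anything, average across your cells and fit D(t) = a·exp(−bt) to the stretch before glutamate. Let it slope either way. Leave the ending out, because calcium often hasn't settled, and you would flatten real biology. Carry that curve through the whole recording and multiply each trace by D(0)/D(t). Check that nonresponders lie flat. Now subtract your baselines and answer your two questions.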